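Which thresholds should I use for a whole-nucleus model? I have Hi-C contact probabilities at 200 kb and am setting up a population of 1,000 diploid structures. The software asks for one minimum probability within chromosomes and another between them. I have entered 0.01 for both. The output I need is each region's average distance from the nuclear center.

Lower the interchromosomal value to about 0.002, and choose the intrachromosomal value separately.

A contact with probability p belongs in about S × p of your S structures, so you will be keeping pairs that touch in just two models. That sounds negligible, but such pairs are so numerous that together they place the chromosomes. Cutting at 0.01, or even 0.008, distorts radial profiles and weakens A/B segregation.

Introduce contacts in stages, strongest first. At each stage, alternate assigning contacts to structures with optimizing coordinates until convergence. Keep going even when violations are low, since that score ignores everything you excluded.

Repeat from independent starts. If radial profiles change more between your last cutoffs than between runs, they still depend on the cutoff. Then compare them with unfitted lamin DamID, TSA-seq or imaging.

That last check matters because support for 0.002 is limited to idealized simulations. Lower values and ligation noise remain unexamined, so take particular care with a shallow library.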